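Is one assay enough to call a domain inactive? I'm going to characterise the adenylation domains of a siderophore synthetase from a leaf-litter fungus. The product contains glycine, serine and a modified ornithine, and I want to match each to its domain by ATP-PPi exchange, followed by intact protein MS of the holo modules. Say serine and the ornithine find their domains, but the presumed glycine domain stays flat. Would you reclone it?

Best answer: The glycine assignment catches my eye. In vitro, the glycine-activating module of Aspergillus nidulans SidC gives no exchange signal despite being functional, while its neighbouring adenylation domains exchange normally. It also attaches several residues within minutes with excess substrate. Whether homologues behave likewise is unsettled, so neither assume nor exclude it for yours.

Exchange depends on the reverse reaction, whereas hydroxylamine trapping needs only the forward one. Mix 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. After 16 h at 30 °C, add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. Spin, then read at 540 nm against blanks.

For MS, give 100 µM holo module two equivalents each of glycine and ATP, with magnesium, for 10 min at 25 °C. Look for +57 Da. Also try 1 mM glycine with 5 mM ATP, since limiting substrate understates chain building.

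Reclone only if trapping stays blank beside a known active domain that responds.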